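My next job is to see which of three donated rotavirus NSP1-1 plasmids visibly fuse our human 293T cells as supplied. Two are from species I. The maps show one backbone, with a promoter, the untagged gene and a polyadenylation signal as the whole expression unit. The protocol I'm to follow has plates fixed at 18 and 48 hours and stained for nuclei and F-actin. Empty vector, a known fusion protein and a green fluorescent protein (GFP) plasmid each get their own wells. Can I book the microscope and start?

Seeing species I and GFP on the same page reminds me of a way to miss fusion. In 293T cells, two species I NSP1-1 proteins fuse weakly at 18 hours when expressed alone. Put ahead of an internal ribosome entry site (IRES), which lets GFP be translated from the same transcript, they give green cells with no detectable fusion at about 48 hours. It remains open whether the construct or the timing accounts for that.

But these maps contain no IRES. My GFP is on another plasmid in other wells, and each NSP1-1 gene is already alone and untagged. The protocol also includes the early reading. If the cassette is to blame, I don't have it, and if waiting too long is to blame, I have an 18-hour plate. Either way, I have nothing to redesign.

The work is therefore the ordinary assay.

1. I'll seed two 24-well plates at about 2 × 10^5 cells per well, one for each fixation time.

2. I'll transfect each well with 0.1 µg of its plasmid using LyoVec, putting all three controls on both plates.

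3. I'll fix at 18 and 48 hours and stain as written. F-actin will outline the cells, so I can tell several nuclei in one cell from a clump of neighbors.

4. I'll read the controls first, as always. The GFP wells should glow, the known protein should fuse cells, and empty vector will show the background. A failed positive control means repeating the run.

5. I'll list a plasmid as fusing if it gives multinucleate cells above background at either time, and note when. Otherwise I'll write that it gives no visible fusion in our 293T cells under these conditions, which is exactly what I was asked.

I'll book the microscope and use the plasmids as they are.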